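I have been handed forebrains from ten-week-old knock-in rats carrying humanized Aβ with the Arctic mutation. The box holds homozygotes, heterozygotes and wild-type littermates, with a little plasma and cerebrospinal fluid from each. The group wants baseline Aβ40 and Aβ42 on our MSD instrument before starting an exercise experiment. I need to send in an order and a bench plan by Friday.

My instinct is to order 6E10 detection, because Arctic changes a residue that sits in the 4G8 site. But that only tells me binding might change. It says nothing about background, how exposed each site is, or whether there are N-terminally shortened peptides that 6E10 would miss. For young homozygous Arctic mouse brain, 4G8 is actually the suggested choice for sensitivity. Support for that is slim, the reason is untested, and these are rats, so I will order both and let my extracts decide. I will need 4G8 for the wild types anyway, as it recognizes rodent Aβ.

I will homogenize in Tris-buffered saline, spin for an hour at 100,000 g, save the supernatant, and give the pellet three hours in 5 M guanidine. Then I will pool homozygote material for each fraction and split it between the kits. Synthetic peptide alone would not show me how they behave in tissue.

There should be little amyloid, so my series will start with neat soluble extract and 1:20 guanidine extract. The latter still contains 250 mM guanidine, which the standards must match, with adjustments as I dilute further. Plasma can start at 1:4 and cerebrospinal fluid near 1:25. Those are mouse conditions for 4G8 and will need titrating.

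The deciding question is which kit keeps my pools quantifiable at the highest dilution while diluting linearly and recovering a spike. I will answer it separately for Aβ40 and Aβ42.

Even the winner could under-read Arctic peptide. If homozygotes come out below wild types, I cannot yet tell altered cleavage from weaker binding, so absolute genotype comparisons need matching synthetic calibrators. I will list Aβ42/Aβ40 beside the concentrations, since a common detection factor cancels. Exercise fold changes within homozygotes should be protected likewise. Heterozygotes mix rat and mutant peptide, so I will flag that cancellation may fail there.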